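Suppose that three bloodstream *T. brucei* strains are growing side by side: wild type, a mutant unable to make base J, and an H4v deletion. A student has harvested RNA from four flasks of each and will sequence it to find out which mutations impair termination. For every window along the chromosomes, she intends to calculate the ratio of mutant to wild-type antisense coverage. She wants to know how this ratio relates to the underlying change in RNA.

Baseline antisense is about 10 to 100 times higher after rRNA depletion than after poly(A) selection. Let responsive RNA S rise k-fold over constant background B. The ratio is (kS + B)/(S + B), or 1 + f(k − 1), where f = S/(S + B). Taking k = 7, f = 0.5 gives 4, whereas f = 0.01 gives 1.06. This probably explains why depletion misses J-dependent peaks. Yet H4v loss broadly raises antisense that poly(A) selection largely discards. She must therefore make both stranded libraries from each sample and calculate ratios within each preparation.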